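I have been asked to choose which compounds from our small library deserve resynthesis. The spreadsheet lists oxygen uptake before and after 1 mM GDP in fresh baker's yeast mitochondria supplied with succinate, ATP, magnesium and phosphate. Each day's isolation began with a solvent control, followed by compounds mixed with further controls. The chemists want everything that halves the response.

My shortlist depends on the denominator. An isolation's first GDP addition can lift respiration about 2.3-fold, whereas later ones give about 1.25-fold for hours. Averaging in that opening control could send inactive compounds for resynthesis, and no ordering scheme cancels it.

I'll list it separately, find where two consecutive solvent increments over baseline agree, and check that the closing control matches. Only compounds run within that window get scored, against those controls. The others need repeating. Evidence for this drop covers just one strain, so I'll plot each day's controls chronologically.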